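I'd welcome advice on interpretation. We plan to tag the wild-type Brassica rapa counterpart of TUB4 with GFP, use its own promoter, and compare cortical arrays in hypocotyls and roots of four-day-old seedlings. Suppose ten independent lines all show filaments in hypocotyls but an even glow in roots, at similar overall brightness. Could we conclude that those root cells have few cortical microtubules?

Similar brightness disposes of the obvious objection, weak expression in roots. However, you would be comparing tissues through a probe that each must assemble for itself. If they differ in how readily they use it, equal amounts of polymer will look unequal.

Your roots could therefore hold plentiful microtubules that you would score as missing. In Arabidopsis, wild-type GFP-TUB4 does just this, labelling shoots while staying cytosolic in roots, line after line. In Brassica it is only a suspicion.

Stain fixed roots with an anti-tubulin antibody. Abundant filaments would show that the reporter is at fault. In that case, find the residue matching Arabidopsis Thr166 and change it to alanine. In Arabidopsis, T166A gives strong root labelling without reported growth defects, probably by blocking phosphorylation. Its benefit in your species needs testing, so compare about ten native-promoter lines with your original fusion, and check their root growth against untransformed plants.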